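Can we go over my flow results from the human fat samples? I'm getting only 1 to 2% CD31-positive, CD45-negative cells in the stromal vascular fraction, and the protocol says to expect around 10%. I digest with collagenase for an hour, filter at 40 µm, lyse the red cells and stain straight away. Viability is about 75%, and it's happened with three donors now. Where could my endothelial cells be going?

My best bet is your 40 µm strainer, since collagenase leaves many microvessels as intact fragments.

- Stain what the strainer retains with fluorescent Ulex lectin. If you see branching tubes, prefilter the next digest at 250 µm, pellet it, and treat with dispase and DNase I for 10 to 15 minutes at 37°C before fine filtering.
- Vessels may also remain in the floating fat. Mince finely, shake well after digestion, and wash and respin that layer.
- Enzymes may be clipping CD31, especially if staining is dim. Check for CD34-positive, CD146-positive cells lacking CD31, and try another clone or collagenase lot.

Also check whether the protocol's 10% refers to all cells or only CD45-negative ones. Track endothelial cells per gram too, because blood contamination lowers percentages.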